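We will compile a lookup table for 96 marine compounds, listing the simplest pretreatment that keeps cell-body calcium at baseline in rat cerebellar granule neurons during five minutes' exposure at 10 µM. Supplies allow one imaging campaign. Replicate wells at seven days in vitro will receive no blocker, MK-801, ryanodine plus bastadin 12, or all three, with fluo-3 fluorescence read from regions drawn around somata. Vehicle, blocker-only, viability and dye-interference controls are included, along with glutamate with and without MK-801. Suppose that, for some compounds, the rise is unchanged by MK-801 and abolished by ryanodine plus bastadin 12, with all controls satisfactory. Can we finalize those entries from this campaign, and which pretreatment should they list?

Fluo-3 fluorescence from a somatic region reports free calcium in the cell body, whatever its source. The table asks which pretreatment holds that same quantity at baseline, so the measurement matches the claim, provided a flat trace really means that calcium stayed flat.

A trace could also be flat because cells had died or lost dye, because fluorescence was quenched, or because the blockers had already raised calcium enough to mask a response. Satisfactory viability, dye-interference and blocker-only controls dispose of these explanations, while the rise in unblocked wells shows that there was a response to prevent. Inactive MK-801 could make the simpler treatment appear to fail, but its block of the glutamate response excludes that.

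The mechanism is less certain. A compound might act directly on ryanodine receptors, or admit a little calcium that those receptors then amplify. Local signals might also persist in neurites outside the measured regions. These possibilities would matter for a table of molecular targets or of protection throughout the neuron, but in each case the pretreatment still keeps somatic calcium at baseline for five minutes at 10 µM.

The remaining issue is which option counts as simplest. No blocker and MK-801 alone both leave the rise intact, and using all three agents adds a component to a pair that already suffices. Ryanodine and bastadin 12 were not tested separately, so the result does not show that both are necessary, but that does not affect the choice among the four pretreatments being compared.

There is consequently little risk of a wrong entry under the stated conditions. These entries can be finalized from this campaign, listing ryanodine plus bastadin 12 as the simplest effective pretreatment tested.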